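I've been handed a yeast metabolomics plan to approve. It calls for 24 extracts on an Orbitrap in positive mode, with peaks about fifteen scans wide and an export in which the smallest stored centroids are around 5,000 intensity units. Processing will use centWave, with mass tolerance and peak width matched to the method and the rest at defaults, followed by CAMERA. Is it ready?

An inherited cutoff makes me pause, since it can exclude real cases that score low. FTMap's probe-count threshold, borrowed from soluble proteins, rejects real receptor pockets that way. Likewise, centWave's prefilter can remove weak adducts from TripleTOF files, depriving CAMERA of the second ion it needs.

But that requires real traces that fail to reach 100 in three scans. The threshold is absolute, and our smallest stored value is about fifty times larger. Any trace lasting three scans passes, and our peaks last about fifteen. I'll approve the plan as written, default prefilter included.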